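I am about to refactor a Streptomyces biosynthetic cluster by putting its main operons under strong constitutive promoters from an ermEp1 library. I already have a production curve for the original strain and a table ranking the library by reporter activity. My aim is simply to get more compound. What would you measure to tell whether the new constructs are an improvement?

Give every construct its own production curve. These promoters can shift onset about half a day later and keep product accumulating for days, so the original harvest time may underrate them. How widely this holds is uncertain. Sample parent and constructs in triplicate every 12 h through at least 96 h, with extra points between 12 and 30 h, and continue until production levels off. Your ranking table omits timing, so follow reporters on that schedule too. Finally, include strong promoters paired with native-strength ones, since balance between operons can matter more than combined strength.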